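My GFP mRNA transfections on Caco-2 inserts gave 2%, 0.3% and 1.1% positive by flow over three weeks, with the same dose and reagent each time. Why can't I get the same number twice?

My best bet is that your monolayers differ from week to week. Caco-2 cells become much harder to transfect as they polarise, so your positives are probably the few immature or exposed cells, and their number varies easily. In order, I'd check these:

1. Monolayer maturity may be drifting. Fix the seeding density, days on the insert and last feed, stay within about ten passages, and use inserts with similar TEER. Avoid touching the membrane, since cells beside a scratch transfect readily. Any unpolarised cells sitting on top of the sheet may also transfect more easily, and neither TEER nor flow will reveal them.

2. The flow measurement may be noisy. At 0.3%, 10,000 events gives only 30 positives, and a small gate shift can add as many again. Collect 50,000 live singlets, gate on a mock-transfected insert each time, and plot GFP against a neighbouring empty channel to exclude autofluorescence. Harvest at a fixed time, around 24 hours, and check that the membrane is bare afterwards.

3. The complexes may differ despite the same dose. Use single-use mRNA aliquots stored at -80 °C, make one master mix in serum-free medium, and time the incubation. If the numbers stay low, check the RNA on a gel.

To separate these, run three inserts from one master mix on each of your next two or three attempts, alongside Caco-2 cells at about 70% confluence on plastic. If the plastic wells rise and fall with the inserts, suspect the RNA or complexes. If they hold steady while the inserts change, it's the monolayers. Run one sample twice to see the cytometer's contribution, and image the inserts before harvesting, because positives around the rim or in patches point to gaps or damage. If it is the monolayers, stain a spare transfected insert for nuclei and ZO-1, and count positives within and above the sheet separately in confocal side views.

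Even with good control, twofold differences between weeks wouldn't be surprising at this level, so compare conditions within a run. If you just need more expressing cells, transfect a day or two after seeding. If you need expression in a mature monolayer, a stable lentiviral line is more dependable, since mRNA expression fades within days.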